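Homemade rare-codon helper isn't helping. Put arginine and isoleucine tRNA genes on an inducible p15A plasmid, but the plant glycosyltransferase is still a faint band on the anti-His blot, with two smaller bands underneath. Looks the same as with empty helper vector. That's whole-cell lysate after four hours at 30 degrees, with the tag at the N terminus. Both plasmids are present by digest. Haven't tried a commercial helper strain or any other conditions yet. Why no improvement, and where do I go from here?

My best bet is that those codons aren't the main limit. Plant glycosyltransferases often fold poorly in E. coli and get degraded. With an N-terminal tag, the smaller bands lack the C terminus, which fits either proteolysis or stalled translation. The other possibility is that your helper misses the relevant codons or isn't making mature tRNA, which a digest can't tell you.

The quickest test is Rosetta 2 beside your current strains, using the DE3 version for a T7 promoter. Leave your helper out of it, since both helpers use p15A. Induce at OD 0.6, with 0.1 to 0.2 mM IPTG if applicable, and compare four hours at 30°C with overnight at 16 to 18°C. Switch your own helper on an hour beforehand so the tRNAs can accumulate. Blot total and soluble fractions at equal OD.

If only Rosetta helps, your helper is at fault and I'd simply switch. Should you want to repair it, check for a transcribed operator joined to the first tRNA. That might stay attached and inactivate it, so try a hammerhead ribozyme that cuts immediately before the tRNA. If cooling helps, folding or degradation is likelier, so keep it cold and try an N-terminal MBP fusion or GroEL/ES coexpression.

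If neither helps, order a codon-optimised gene with little RNA structure around the start. Before ordering, check for a signal peptide or membrane anchor. Golgi glycosyltransferases usually need the anchor removed, and those needing glycosylation or disulfides often do better in Pichia or insect cells.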